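# Complete IP6K loss strongly reduces the 5PP-IP4 peak on SAX-HPLC but leaves a remnant

When profiling [³H]inositol-labeled cells by SAX-HPLC, you might expect the peak matching a 5PP-IP4 standard to vanish without IP6 kinases (IP6Ks). Deleting IP6K1 and IP6K2 strongly reduces this peak, but some signal remains, although IP7 and IP8 become undetectable. This remnant suggests a co-eluting species, probably another IP5 isomer, though its identity isn't established.

A separate minor peak, also between the major IP5 and IP6, rises in the double knockout. It co-elutes with I(2,3,4,5,6)P5, which this method cannot distinguish from I(1,2,4,5,6)P5. Pooling the two minor peaks therefore mixes a rise with a fall.

This pattern holds in HCT116 cells, which are rich in IP7 and IP8, with stable knockouts and five days of labeling in inositol-free medium. It isn't established for other cells, acute IP6K inhibition, or other columns and gradients.

Start by locating both minor peaks with radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards, and integrate them separately. The separation is working if the standards resolve and each matches its own sample peak. This does not separate 5PP-IP4 from the remnant.

To expose the remnant, compare wild-type cells with cells lacking every expressed IP6K, normalizing to lipid counts and then to wild type. HCT116 requires the double knockout, because either single knockout retains IP7. The control is working if IP7 and IP8 are undetectable while IP6 and the major IP5 stay unchanged.

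Before quantifying 5PP-IP4, run wild-type and IP6K-null extracts with both standards on your own gradient. If the peak falls to baseline in the knockout, the usual assignment of the whole peak to 5PP-IP4 needs no correction. If signal remains, estimate the net IP6K-dependent share as 1 − R, where R is the knockout-to-wild-type ratio of normalized peak counts. Reading this share as 5PP-IP4 assumes an equal remnant in both genotypes, which may not hold, since IP6K loss raises the neighboring IP5 peak. Whatever the remnant contains, report it as unidentified and call only the difference IP6K-dependent.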